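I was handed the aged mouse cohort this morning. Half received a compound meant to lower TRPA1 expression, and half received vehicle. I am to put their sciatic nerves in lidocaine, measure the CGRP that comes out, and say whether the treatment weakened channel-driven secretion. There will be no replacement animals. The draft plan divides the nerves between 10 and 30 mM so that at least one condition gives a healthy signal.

I need release that depends on the channel, and 10 mM provides it: losing TRPA1 or TRPV1 leaves less than a tenth. Would 30 mM be useful insurance? No, because normal nerves release less there, while a channel-independent route, drawing partly on stored calcium, raises release from deficient nerves. Even a completely effective treatment could look useless. I will therefore put every nerve into 10 mM, once, for five minutes. Then I will subtract the preceding five-minute baseline and compare treated with vehicle animals using a Mann–Whitney test.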